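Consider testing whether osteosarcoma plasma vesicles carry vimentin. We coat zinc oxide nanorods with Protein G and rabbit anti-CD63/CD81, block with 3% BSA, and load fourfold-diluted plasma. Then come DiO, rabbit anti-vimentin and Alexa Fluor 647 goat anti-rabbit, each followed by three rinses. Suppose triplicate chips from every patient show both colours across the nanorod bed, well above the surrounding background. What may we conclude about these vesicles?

We cannot conclude that the vesicles carry vimentin. The green DiO signal is consistent with capture of lipid-containing particles, but we would expect the far-red signal even if there were no vimentin in the sample.

The reason is that our capture antibodies and our detection antibody all come from rabbit. Goat anti-rabbit cannot tell them apart, so it will bind the anti-CD63 and anti-CD81 coating the nanorods. Any unoccupied Protein G can also bind the anti-vimentin or the secondary directly. BSA reduces nonspecific sticking, but prevents neither of these specific interactions, and three rinses will not undo them.

Both colours will thus appear wherever there is coated surface to hold vesicles and antibody. Their overlap says nothing about shared cargo, and the darker surroundings are no control, since they lack the dense, antibody-covered bed. Agreement across triplicates and patients is just what a signal built into the chip would produce.

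We can confirm this by omitting anti-vimentin, and separately by loading buffer in place of plasma. Both chips should still glow far-red. To test the original question, we should use directly labelled anti-vimentin, with the capture antibodies covalently attached and Protein G either omitted or saturated with irrelevant IgG. Only signal above a labelled isotype control and a vesicle-free control would support vimentin being associated with the captured vesicles.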